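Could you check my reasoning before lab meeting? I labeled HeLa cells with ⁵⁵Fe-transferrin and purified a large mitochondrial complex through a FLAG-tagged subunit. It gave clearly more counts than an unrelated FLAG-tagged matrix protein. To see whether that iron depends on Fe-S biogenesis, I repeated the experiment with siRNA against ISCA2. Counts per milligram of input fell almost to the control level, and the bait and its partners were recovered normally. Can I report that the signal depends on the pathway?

Yes. Such pull-downs can mislead when a core factor like ISCU2 is depleted, because mitochondria accumulate iron that can raise resin counts despite cluster loss. That situation calls for depleting the ligating subunits instead. You depleted ISCA2, a late factor whose loss avoids the overload, so read the drop as usual. Subtract the control counts, compare the conditions, and report ISCA2-dependent iron binding without assigning a cluster type. Experience with the artifact varies between labs, so confirm in your saved lysates that ⁵⁵Fe per milligram is similar.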